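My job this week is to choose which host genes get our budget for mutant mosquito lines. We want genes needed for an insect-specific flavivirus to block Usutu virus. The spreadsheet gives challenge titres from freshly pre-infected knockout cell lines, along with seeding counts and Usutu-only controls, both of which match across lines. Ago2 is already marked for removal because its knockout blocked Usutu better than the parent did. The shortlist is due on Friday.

Dropping Ago2 assumes that its knockout blocked Usutu by the normal route. Yet losing RNA interference can turn a benign infection destructive, and failing cells produce little virus. I could be discarding the very gene we want. The seeding counts predate any later decline, and the Usutu-only wells lack the virus that would cause it.

Before we commit money, I will request mock and first-virus-only wells for each line, followed to harvest day by microscopy and MTT. I will add two columns: viability, as 100 × infected signal / same-line mock signal, and exclusion, as log10(Usutu-only titre / pre-infected titre). The evidence for such damage is thin, so I need it measured in our cells.

If the knockout stays as healthy as its parent and still excludes, Ago2 can move down. If it sickens, its role stays open, and I will propose testing in parental cells whether sequence shared between the viruses adds suppression.

Friday's shortlist will retain Ago2 as unresolved, with cell damage named as the leading untested explanation.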